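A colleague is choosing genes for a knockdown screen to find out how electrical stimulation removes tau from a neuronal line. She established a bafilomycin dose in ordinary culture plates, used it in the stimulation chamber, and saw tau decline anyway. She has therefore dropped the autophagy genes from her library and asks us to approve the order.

The LC3-II buildup that signals a bafilomycin block can largely vanish during electrical stimulation. Her dose-finding plates received no current, so they cannot establish that autophagy was blocked while tau disappeared. The trimmed library could be missing the very genes she wants.

Before ordering, she should run vehicle with sham, drug with sham, drug with stimulation, and ideally vehicle with stimulation, all in her tau-expressing cells. She should leave the drug on and collect every dish when the current stops, since a delay could let the marker recover. On a blot normalized for loading, bafilomycin must first raise LC3-II in sham cells. The deciding comparison is then between the two drug arms.

If the buildup survives stimulation and tau still declines, giving autophagy lower priority is reasonable. If it shrinks well beyond replicate scatter, those genes should stay, although this would not prove that autophagy clears tau. The interference has little published support and may not occur in her chamber, but checking costs far less than a misdirected screen.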